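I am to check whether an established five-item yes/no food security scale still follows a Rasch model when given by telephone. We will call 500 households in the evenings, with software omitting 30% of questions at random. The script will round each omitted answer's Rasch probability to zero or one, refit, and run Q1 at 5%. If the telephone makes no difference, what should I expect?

I needn't worry that embarrassment decides which answers are missing, since the software does.

But nearly a third of the table will be computed from the remainder. Values produced that way have no luck in them, and a model that specifies how much luck there should be will fail to describe them. A household with a 55% chance of saying yes gets a yes as surely as one at 99%. Q1 will find lopsided counts in its score groups, and we would wrongly blame the telephone.

So I expect rejection, something like four times in five. Filling with likeliest answers does that to a true Rasch model, and the refit cannot absorb it. I'll first fit the observed answers by marginal maximum likelihood and save those difficulties. Then I'll replace the rounding with a draw, entering yes with its fitted probability, for households with at least three answers. The others will keep just their observed answers. That should bring false rejection close to 5%.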